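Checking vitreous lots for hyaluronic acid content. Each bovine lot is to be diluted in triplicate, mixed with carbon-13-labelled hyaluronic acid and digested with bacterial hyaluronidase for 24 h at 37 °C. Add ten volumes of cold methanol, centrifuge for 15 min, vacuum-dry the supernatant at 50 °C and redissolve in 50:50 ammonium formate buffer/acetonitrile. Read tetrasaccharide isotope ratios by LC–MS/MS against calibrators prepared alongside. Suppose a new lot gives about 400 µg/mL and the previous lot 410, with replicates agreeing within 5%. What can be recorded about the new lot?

Some tetrasaccharide could be carried down with protein in cold methanol, or fail to redissolve after drying. However, the labelled hyaluronic acid is added before digestion, so labelled and unlabelled fragments pass through these steps together and behave essentially identically. Even a 50% loss would leave their ratio unchanged. Losses would matter only if the signal approached the quantification limit, which is unlikely with an abundant analyte and replicates agreeing within 5%.

Native polymer might also digest more slowly than the labelled material. A meaningful bias would require a substantial fraction to stay inaccessible after dilution and 24 hours of digestion. That is unlikely in vitreous, which is mostly water, and any small bias should be similar for both lots.

The new lot can be recorded as containing about 400 µg/mL hyaluronic acid by isotope-dilution LC–MS/MS, with triplicates agreeing within 5%. It differs from the previous lot's 410 µg/mL by about 2.4%, which is within that spread, so the lots have comparable content at the precision of this assay. No recovery correction is needed. The entry describes total content, since digestion removes information about chain length.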